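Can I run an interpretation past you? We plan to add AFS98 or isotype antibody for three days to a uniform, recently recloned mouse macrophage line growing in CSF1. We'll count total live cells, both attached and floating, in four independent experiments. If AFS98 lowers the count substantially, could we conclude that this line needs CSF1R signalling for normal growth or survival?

You would be reading dependence from a total, which can mislead when a sensitive majority conceals a less sensitive minority. In the adult submandibular gland, for instance, brief blockade depletes the abundant CD11c+ macrophages, while the fate of CD206+ cells differs between labs. In that tissue you would need to check each subset on your own regimen.

Such masking requires distinct populations within the count. Your wells hold one uniform clone in one medium, so there is no second resident subset for the total to hide. Go ahead with total live counts. A reproducible drop against isotype would support your conclusion for this line under these culture conditions.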